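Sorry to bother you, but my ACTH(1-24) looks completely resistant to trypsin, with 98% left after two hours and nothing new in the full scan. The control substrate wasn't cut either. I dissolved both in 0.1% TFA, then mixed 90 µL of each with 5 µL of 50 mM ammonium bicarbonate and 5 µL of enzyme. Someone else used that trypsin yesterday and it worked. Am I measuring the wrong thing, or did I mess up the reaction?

Your reaction was almost certainly too acidic, which is easily fixed. The 0.1% TFA is about 13 mM acid, so your mixture had roughly 12 mM acid against only 2.5 mM bicarbonate. That leaves it near pH 2, and trypsin needs about pH 8. The uncut control fits this too. Spot a little leftover reaction on pH paper to confirm.

Next time, make the peptide stocks in water, or concentrated enough that you need very little. Try 10 µL of stock, 85 µL of fresh 50 mM ammonium bicarbonate and 5 µL of trypsin, checking the pH before adding enzyme. If your existing stocks are too dilute, dry them down and redissolve in the buffer.

Use about 1:100 trypsin to peptide by weight at 37 °C, and sample at 0, 2, 5, 15, 30 and 60 minutes, quenching to 1% formic acid. ACTH(1-24) has several trypsin sites and should disappear quickly, so you may need much less enzyme to measure a half-life. Some fragments are small and basic and will elute near the solvent front.

You can probably rescue any unquenched leftovers by adding an equal volume of 100 mM ammonium bicarbonate and fresh trypsin. If the control still isn't cut at pH 8, check your enzyme dilution and try the exact aliquot that worked yesterday.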